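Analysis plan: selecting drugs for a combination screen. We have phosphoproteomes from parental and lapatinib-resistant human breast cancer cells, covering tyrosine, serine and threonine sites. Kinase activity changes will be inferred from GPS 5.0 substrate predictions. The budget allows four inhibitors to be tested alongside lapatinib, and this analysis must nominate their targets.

Nominating a target requires evidence that distinguishes it from other kinases. Using high stringency throughout would undermine this, because tightening GPS 5.0 tends to separate serine/threonine kinases while increasing overlap among tyrosine kinases, including distant relatives. We could buy four drugs on the strength of one shared signal.

Thresholds will therefore be fixed separately for each class before ranking targets.

1. We will filter reference proteome predictions to known phosphosites, applying false-positive rates of 15%, 9% and 4% for tyrosine and 10%, 6% and 2% for serine/threonine.
2. At each rate, we will calculate pairwise Jaccard indices (intersection size over union size) and tally kinases with any value of at least 0.5.
3. We will adopt the rate with the smallest tally and adequate coverage, provisionally 15% for tyrosine and 2% for serine/threonine.
4. We will bin sites by number of database listings and compare high-stringency kinase counts between adjacent bins using Kolmogorov-Smirnov tests. Rising counts would suggest that familiar sites attract top scores, a possible but unconfirmed source of overlap.

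Kinases that remain inseparable will form a single nomination, to be resolved by individual knockdowns.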